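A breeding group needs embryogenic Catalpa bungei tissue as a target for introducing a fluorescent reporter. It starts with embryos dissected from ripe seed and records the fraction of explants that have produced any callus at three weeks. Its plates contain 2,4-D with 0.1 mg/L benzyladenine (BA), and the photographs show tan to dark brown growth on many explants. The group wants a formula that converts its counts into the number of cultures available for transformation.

The callus is brown, and on this medium such tissue usually dies. Each usable culture must instead form green, compact callus (fraction g), turn yellow-green on DKW medium (fraction d of those), and become embryogenic back on MS (fraction e of those). Thus N explants yield N × g × d × e cultures. Total callus never enters the product, and zero green callus predicts nothing usable. Raise g to roughly half by inducing on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid. Measure each fraction locally, since genotypes may differ.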